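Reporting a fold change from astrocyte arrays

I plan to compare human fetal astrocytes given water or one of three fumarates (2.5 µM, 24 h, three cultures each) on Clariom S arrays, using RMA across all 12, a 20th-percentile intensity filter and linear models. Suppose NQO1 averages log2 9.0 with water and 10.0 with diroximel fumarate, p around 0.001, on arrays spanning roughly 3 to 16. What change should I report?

RMA values are on a log2 scale, so a difference of 1.0 means a twofold increase. Arrays can understate a change when signals approach background or saturation, but 9 and 10 sit in the middle of your range, well clear of both. RMA can compress ratios somewhat even there, which is an ordinary feature of an array estimate and no reason to adjust the number.

Report NQO1 as about 2-fold higher with diroximel fumarate than with water by microarray (log2 fold change 1.0, three cultures per group), along with your model's confidence interval and adjusted p value. That induction fits NRF2 activation by a fumarate.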